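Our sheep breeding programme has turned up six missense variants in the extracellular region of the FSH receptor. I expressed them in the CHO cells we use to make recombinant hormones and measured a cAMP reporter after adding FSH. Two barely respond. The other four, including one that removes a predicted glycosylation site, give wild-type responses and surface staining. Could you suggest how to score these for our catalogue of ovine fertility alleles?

Retest the four apparently normal variants in granulosa cells, ideally ovine, and an unrelated non-production line. Cells used to manufacture proteins can let a defective receptor reach the surface and signal normally, possibly through more effective folding. That makes your glycosylation variant the first to check. The evidence is slight and comes from another receptor and cell line, so only this comparison will tell you whether it applies.

Run wild type, empty vector, benign alleles and a binding mutant in each host. Add a known mild folding mutant if you can, and accept no normal calls from a host in which it passes. Severe mutants cannot provide that assurance, because they can fail even in forgiving cells.

Use the same reporter and timing throughout, keep DNA below saturation, and repeat the staining. After correcting for transfection, score each allele as (variant − empty vector)/(wild type − empty vector), against that host's control thresholds.

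Catalogue two passes as functionally normal and two failures as damaging, regardless of the CHO result. Enter anything else as host-dependent or indeterminate.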